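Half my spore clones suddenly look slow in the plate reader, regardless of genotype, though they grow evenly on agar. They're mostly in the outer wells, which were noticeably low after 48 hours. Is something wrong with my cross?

Your cross is probably fine. Slow growth that follows well position, ignores genotype and disappears on agar points to evaporation, especially with visibly low outer wells. Water loss concentrates the medium and distorts the OD readings, and the edges can also run at a slightly different temperature.

Check by plotting your existing growth rates as a plate map, where you should see a slow rim that is worst at the corners. Then rerun a few slow and normal clones plus the parents, putting each culture in both edge and inner wells. If the slowness stays with the edge, you have your answer.

For the next full run, I would change the following:

- Use only the inner 60 wells of a 96-well plate, with 150 to 200 µL of culture each. Fill the perimeter with 200 µL of sterile water or medium.
- Keep the lid on and tape the sides, leaving small gaps for air. If the reader allows it, set the top 1 to 2 °C warmer to prevent condensation.
- Start fresh precultures at the same OD600, around 0.05, in prewarmed medium.
- Randomize three replicates of each clone across positions, with both parents on every plate.
- Stop at 24 hours if the cultures have plateaued, as they usually will in YPD at 30 °C.

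Weighing the plate before and after gives you an easy measure of whether you have reduced the loss. If it still dries out, try a clear, gas-permeable seal or a plate with a water moat. Your current data may be partly usable, since evaporation matters least early on, so try fitting just the early exponential phase and see whether edge and inner wells agree.

Should particular clones stay slow in the center, check for 2:2 segregation within tetrads, which would suggest an unscored variant from one parent. Patch them on YP glycerol too, since petites are easy to miss in heavy patches on glucose.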